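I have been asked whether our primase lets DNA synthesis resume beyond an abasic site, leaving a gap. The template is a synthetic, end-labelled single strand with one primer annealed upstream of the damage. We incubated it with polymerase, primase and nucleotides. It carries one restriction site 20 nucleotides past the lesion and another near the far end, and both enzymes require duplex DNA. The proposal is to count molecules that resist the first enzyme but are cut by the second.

My first question is what else could give that pattern. At a complete replication fork, both parental strands are copied, and lagging-strand daughters can resist a cut 20 nucleotides beyond a leading-strand lesion while being duplex farther on. There I would stagger sites out to roughly 85 nucleotides and inspect the survivors for Okazaki fragments.

Here, though, the template is a single strand. There is no opposite parental strand to copy, so no lagging-strand daughter can form. Extra sites would only discard short gaps that I want to count.

I will therefore use the two sites as proposed. A molecule that simply stalled resists both enzymes. One copied continuously through the lesion is cut by both. One with a gap over the near site and new synthesis beyond it is cut only by the distant enzyme.

I will digest separate aliquots, size the labelled template on a denaturing gel, and subtract the fraction cut nearby from the fraction cut distally. A reaction without primase gives the background, and a fully duplex version confirms complete digestion. Gaps ending before the near site will go uncounted.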